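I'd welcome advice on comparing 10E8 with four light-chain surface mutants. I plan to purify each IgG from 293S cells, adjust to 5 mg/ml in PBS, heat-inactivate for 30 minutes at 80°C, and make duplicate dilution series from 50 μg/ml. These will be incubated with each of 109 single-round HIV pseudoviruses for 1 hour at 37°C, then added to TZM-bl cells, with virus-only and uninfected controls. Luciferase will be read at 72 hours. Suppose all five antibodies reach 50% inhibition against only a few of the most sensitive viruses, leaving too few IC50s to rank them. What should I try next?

Let's follow the antibody through each step. Expression in 293S cells mainly affects its glycans, which should matter little for neutralization in TZM-bl cells. PBS at 5 mg/ml is ordinary storage, and an hour at 37°C is harmless. Then we have 30 minutes at 80°C. Heat inactivation normally means 56°C, and its purpose is to destroy complement in serum, which purified IgG doesn't contain. The CH2 domain unfolds at roughly 70°C, and most Fabs unfold between about 65 and 80°C. Holding them that hot, at this concentration, should irreversibly denature and aggregate most of the antibody.

How much would we have to lose? Intact 10E8 neutralizes the great majority of strains, with typical IC50s of a few tenths of a microgram per ml. Starting at 50 μg/ml gives us roughly a hundredfold margin, so failure against most viruses implies that around 99% or more of the activity has gone. That is plausible after this heating, and a small surviving fraction would inhibit only the most sensitive viruses, just as you describe.

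We might also wonder about aggregates already present after purification, since 10E8 has limited solubility. But losing even half the monomer would shift IC50s only about twofold, which could blur a close ranking but couldn't erase its breadth. Likewise, the mutations can't explain the result, because wild type fails too.

So next we should drop the heating and use fresh, unheated IgG, checking for monomer by size exclusion, sterile-filtering and measuring the concentration afterwards. We can first compare heated and unheated wild type on about six viruses of known sensitivity, alongside a reference 10E8 stock. I expect the unheated material to regain its usual potency, after which we can repeat all five antibodies on the full panel. Raising the dose or choosing easier viruses with the heated stocks would largely rank how well each variant survived the heat.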